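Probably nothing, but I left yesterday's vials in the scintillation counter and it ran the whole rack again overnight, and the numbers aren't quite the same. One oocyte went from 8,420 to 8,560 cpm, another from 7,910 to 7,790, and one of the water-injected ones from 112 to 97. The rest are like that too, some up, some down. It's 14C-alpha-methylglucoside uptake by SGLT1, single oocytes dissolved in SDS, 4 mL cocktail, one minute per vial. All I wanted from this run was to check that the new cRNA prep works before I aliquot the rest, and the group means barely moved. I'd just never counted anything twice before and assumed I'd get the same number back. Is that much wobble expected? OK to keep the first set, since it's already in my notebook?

Yes, that much wobble is expected, and it's fine to keep the first set. Radioactive decay is random, so the standard deviation of a count is about the square root of the number of counts collected.

For one minute at around 8,000 cpm, that's about 90 counts, and the difference between two readings has a standard deviation of about 130. Your changes of 140 and 120 fit nicely. At around 100 cpm, the equivalent figure is 14, so 112 to 97 is just as ordinary. If you ever need low counts more precisely, counting four times as long halves the relative error.

With uptake around 75 times that of the water control, your cRNA clearly works. Note that the recount agreed, and go ahead and aliquot.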